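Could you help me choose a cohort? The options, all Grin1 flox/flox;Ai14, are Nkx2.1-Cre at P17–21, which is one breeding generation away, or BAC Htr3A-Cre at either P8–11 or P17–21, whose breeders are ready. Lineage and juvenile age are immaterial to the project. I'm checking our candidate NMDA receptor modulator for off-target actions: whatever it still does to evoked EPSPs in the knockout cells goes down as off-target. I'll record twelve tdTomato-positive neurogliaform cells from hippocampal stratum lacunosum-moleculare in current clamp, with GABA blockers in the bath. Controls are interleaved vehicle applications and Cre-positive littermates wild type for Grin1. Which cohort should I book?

Your readout treats any remaining drug effect as off-target, so the recorded cells must really lack NMDA receptors. A red cell shows that Cre has recombined Ai14, which is an easy target. It does not show that both Grin1 alleles are gone or that existing GluN1 protein has cleared. Surviving receptors would let an on-target action be recorded as off-target, and neither vehicle applications nor wild-type littermates would expose the mistake.

Htr3A-Cre comes on in postmitotic interneurons, and the timing and strength of a BAC driver need not match the native gene. Cells may therefore make receptors before deletion, leaving P8–11 most vulnerable to residual current. Waiting until P17–21 allows more turnover, but cannot fix incomplete excision. Nkx2.1-Cre acts in embryonic progenitors of the medial ganglionic eminence, before their descendants build synapses, so there should be little receptor to clear. That lineage supplies a substantial share of the neurogliaform cells in lacunosum-moleculare, making twelve a practical number. Since lineage is immaterial to you, its only real cost is a breeding generation, which buys a more dependable knockout.

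Neither driver removes NMDA receptors from the excitatory neurons supplying your EPSP. With GABA receptors blocked, stimulation can recruit polysynaptic activity, and the modulator could alter that input through its intended target. This risk remains even with perfect deletion in the recorded cell, so a residual effect needs one further test before it is classified.

Book Nkx2.1-Cre at P17–21 and accept the wait. If the compound changes EPSPs in the knockout cells, repeat the application with NMDA receptors fully blocked throughout the slice, using an antagonist that the compound does not compete with. Record an effect that persists as off-target, and treat one that disappears as dependent on NMDA receptors remaining in the cell or circuit.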